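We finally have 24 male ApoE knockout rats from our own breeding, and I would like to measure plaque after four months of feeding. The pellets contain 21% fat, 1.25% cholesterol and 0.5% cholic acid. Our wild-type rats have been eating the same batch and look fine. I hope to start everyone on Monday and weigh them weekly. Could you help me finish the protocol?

Please cancel Monday's switch. Those pellets could kill all 24 in under two weeks, apparently through lung edema. Your wild types clear lipoproteins normally, so their health proves nothing here, and weighing may give no warning.

1. Consider chow, which produces mild root lesions by six months of age.

2. For heavier disease, try a 15% fat Paigen or cholate-free Western diet in a few knockouts for at least four weeks, leaving the others on chow. The deaths are documented by one group and other labs' findings vary, so test your own line.

3. Inspect breathing and activity at least twice daily. Measure lipids beforehand, near day five and weekly. Stop the diet if they keep rising steeply, and euthanize rats with labored breathing.

4. Promptly examine any casualty's lungs, right ventricle, aorta and kidneys, using frozen Oil Red O sections. Edema or emboli rule the diet out.

5. In the main experiment, compare root plaque against chow-fed knockouts, and keep watching, since later deaths remain possible.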